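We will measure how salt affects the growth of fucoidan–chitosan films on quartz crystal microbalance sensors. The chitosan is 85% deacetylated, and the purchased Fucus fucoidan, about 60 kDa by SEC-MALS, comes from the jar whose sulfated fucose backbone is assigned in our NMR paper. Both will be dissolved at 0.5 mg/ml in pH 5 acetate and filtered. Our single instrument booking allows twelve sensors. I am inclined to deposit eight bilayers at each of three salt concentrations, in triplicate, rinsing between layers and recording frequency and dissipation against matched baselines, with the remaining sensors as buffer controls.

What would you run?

Twelve sensors leave little slack, so any addition would have to be worth losing a replicate or a control. A fourth salt concentration would describe the trend better, but films vary between sensors, and triplicates are what let you tell that scatter from a salt effect. The identity of a purchased fucoidan might otherwise deserve some effort, but this jar already has a structural assignment and a measured size.

Polymer is unlikely to run short. Each millilitre supplies 500 micrograms to a surface that should take up a few micrograms per step at most, so modest filtration losses should hardly matter. At pH 5 the chitosan is largely protonated and the fucoidan sulfates are charged, which favours assembly. Salt competes for those charges, so a moderate amount may thicken the film while much more may weaken it or strip material away. Poor growth at the highest concentration would therefore be a result in itself, and the rinse traces should show any loss.

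The more plausible risk is mistaking a change in the liquid, or in the film's water content, for extra polymer. Matched baselines deal with the density and viscosity of the salt solutions, and three control sensors allow one drift record per concentration. Dissipation will show whether the films are too soft for a simple conversion of frequency to mass. The answer will include coupled water either way, which is a fair measure of hydrated film growth. Many more layers might reveal a late change in growth regime, but they would use up the booking and could carry a soft film beyond the depth the sensor probes. I expect eight bilayers to be enough to separate the conditions.

I would run it as you propose, with eight bilayers at three salt concentrations in triplicate and the remaining three sensors as buffer controls.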